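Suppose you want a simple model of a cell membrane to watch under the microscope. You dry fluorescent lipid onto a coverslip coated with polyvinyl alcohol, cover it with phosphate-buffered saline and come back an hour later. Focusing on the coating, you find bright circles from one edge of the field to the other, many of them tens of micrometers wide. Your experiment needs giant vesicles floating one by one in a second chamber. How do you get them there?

The detail that matters is the saline. At physiological salt, those circles are usually domes, pressed together and still anchored to the coating. Tapping, which frees the separate spheres formed in dilute buffer, brings these off in bunches, while sonication gives small, damaged vesicles. So begin again with little lipid, about 1.3 micrograms per square centimeter, spread evenly. After swelling, gently pipette 200 microliters up and down just above the surface. That load rests on qualitative observations of DOPC, so inspect what you transfer, and use less if you see touching rings.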